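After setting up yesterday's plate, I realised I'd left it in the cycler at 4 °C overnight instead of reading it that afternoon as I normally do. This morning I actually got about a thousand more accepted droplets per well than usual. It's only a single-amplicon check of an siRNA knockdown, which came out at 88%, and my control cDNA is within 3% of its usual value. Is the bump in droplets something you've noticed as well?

Yes, that's a recognised effect, though I have no bench observations of my own. Holding a plate cold after cycling often increases accepted droplets, and some protocols include a hold for that reason. The usual explanation is that the droplets stabilise as they cool and condensation settles, so fewer are lost or rejected during reading.

Nothing here suggests a problem. Concentration is calculated from the fraction of positive droplets, so an extra thousand just gives you slightly better precision. With your control within 3% of its usual value, I'd record the 88% knockdown, note the overnight hold and move on.

If the timing suits you, you can do this routinely, keeping the plate sealed and reading it within about 24 hours. Moving it to the fridge frees the cycler and spares the block a night of condensation. For same-day reads, about 30 minutes at 4 °C after cycling often gives some of the same benefit.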